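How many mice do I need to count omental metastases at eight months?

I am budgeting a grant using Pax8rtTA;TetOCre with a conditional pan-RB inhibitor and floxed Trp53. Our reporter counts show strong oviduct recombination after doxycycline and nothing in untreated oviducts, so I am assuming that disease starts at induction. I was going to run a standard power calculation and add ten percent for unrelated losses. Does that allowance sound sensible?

That calculation would assume most mice reach eight months, when you could lose nearly all within about two. This driver can recombine in thymic epithelium without doxycycline despite a spotless oviduct. Pan-RB inhibition then expands the thymus until it impairs breathing, before widespread metastasis develops.

Before budgeting, extend your reporter counts to organs your mutation could harm. Take thymus, oviduct and ovary from around six never-treated mice and six age-matched induced mice (2 mg/mL in water for two weeks). Untreated thymus is the deciding sample. Co-stain sections for keratin and express labeled epithelial cells as a share of all epithelial cells, so thymocytes do not dilute the answer. The leak has had little independent confirmation, which makes checking locally worthwhile.

If you see label, pilot your cancer genotype with and without induction through eight months. Follow breathing, and use Cre-negative littermates to judge thymus weight and histology. If there is overgrowth, neither extra mice nor less doxycycline solves it. Budget for validating an Ovgp1-based driver or for oviduct organoid transplants.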